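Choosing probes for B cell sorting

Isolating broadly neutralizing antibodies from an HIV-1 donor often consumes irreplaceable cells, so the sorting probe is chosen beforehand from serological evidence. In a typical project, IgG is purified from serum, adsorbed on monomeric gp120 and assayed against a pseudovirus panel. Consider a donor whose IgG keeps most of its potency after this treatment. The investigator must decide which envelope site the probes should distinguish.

That decision requires mutant mapping, and the mapping should always cover the N332 glycan supersite. Roughly half of broad responses that depend on this site may be poorly removed by monomers. The reason is unsettled, although trimer preference and differences in glycosylation are both plausible. Choosing an apex-selective probe pair from adsorption alone can therefore discard the very cells being sought.

The procedure has three steps.

1. Select four or more sensitive pseudoviruses, preferably of different subtypes, with matched single and double knockouts of supersite glycans. The doubles reveal antibodies able to use an alternative glycan.
2. Titrate unadsorbed IgG against each set, including apex mutants at positions 160, 166, 169 and 171. Calculate fold loss as mutant IC50 divided by parental IC50.
3. Rank the sites by median loss and the proportion of viruses affected. Reproducible knockout effects take precedence over unsuccessful adsorption.

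The evidence comes from indirect plasma mapping and differs among laboratories, so investigators should compare both assays in their own donors. Only the isolated antibodies can prove the epitope.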